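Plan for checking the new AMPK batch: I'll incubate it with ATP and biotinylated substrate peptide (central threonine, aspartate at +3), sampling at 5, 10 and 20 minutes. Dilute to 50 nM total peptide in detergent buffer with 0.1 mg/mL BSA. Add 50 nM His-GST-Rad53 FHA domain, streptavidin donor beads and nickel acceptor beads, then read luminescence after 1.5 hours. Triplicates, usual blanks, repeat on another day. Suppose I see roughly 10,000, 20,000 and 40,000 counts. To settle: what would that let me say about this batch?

With blanks low as expected and the repeat agreeing, I could say that the batch is active on this peptide and that the signal accumulates linearly for at least 20 minutes, at about 2,000 counts per minute of reaction under these conditions.

The signal arises when the FHA domain on the nickel acceptor bead binds peptide on the streptavidin donor bead. Rad53 FHA1 recognises phosphothreonine with aspartate at +3, which is the motif that the kinase creates here.

Could leftover unphosphorylated peptide bridge the beads too? FHA binding depends heavily on contacts with the phosphate, so binding to the unmodified peptide should be negligible at 50 nM of each partner. The time course also answers the question. Every sample contains the same total peptide, and the unphosphorylated share can only fall as the reaction proceeds. Binding to substrate would therefore give a flat or declining background, also present in the no-enzyme blank. It could not make the counts double each time the incubation doubles. The three points extrapolate to about zero at time zero, which leaves no room for an appreciable background of that kind. The rise reflects phosphorylated product.

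The proportionality also indicates that, over this interval, the enzyme is not noticeably losing activity, the substrates are not running short, and the beads are not saturating. Ten minutes is therefore a convenient time for routine assays, with room for the signal to move either way.

The counts are a relative measure. Expressing them as specific activity would take a phosphopeptide standard curve and the enzyme concentration, and comparing batches would mean running them side by side. For this check, I would record the batch as active and suitable for use in this assay, with a linear response from 5 to 20 minutes.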